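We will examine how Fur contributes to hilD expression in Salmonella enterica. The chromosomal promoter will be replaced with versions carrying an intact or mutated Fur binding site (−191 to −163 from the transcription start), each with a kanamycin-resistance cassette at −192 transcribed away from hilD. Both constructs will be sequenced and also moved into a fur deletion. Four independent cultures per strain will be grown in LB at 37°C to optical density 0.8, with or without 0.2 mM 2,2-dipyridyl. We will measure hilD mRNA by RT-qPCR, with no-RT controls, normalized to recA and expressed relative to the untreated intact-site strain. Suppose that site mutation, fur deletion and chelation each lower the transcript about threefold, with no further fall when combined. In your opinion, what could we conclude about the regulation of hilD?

I'd start with what promoter replacement assumes. It works most cleanly on compact promoters that are indifferent to neighbouring DNA, whereas hilD lies in an AT-rich, H-NS-silenced island and amplifies its own expression. A transcribed cassette beside the Fur site could therefore alter local supercoiling or silencing, and so shift the baseline.

Could that produce this pattern? The cassette has the same position and orientation in every strain, and it points away from hilD, so readthrough is unlikely. To mislead me, it would have to create a dependence on iron, Fur and this particular sequence that the native promoter lacks. That is far less plausible than a change in baseline or fold effect. Comparing the intact-site construct with the unmarked parent would show how well the magnitude carries over.

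I also wonder about recA, since losing Fur can increase oxidative DNA damage and might raise the reference transcript. But it would need to rise about threefold, and neither a small mutation at hilD nor iron chelation should reproduce that rise. If recA were substantially induced, deleting fur in the site mutant should also give a further apparent fall, and it doesn't.

Finally, could the lack of additivity just be a measurement floor? A threefold drop is only about 1.6 cycles, and hilD should be readily detectable in late-exponential LB cultures. Provided the signals stay well clear of the no-RT controls, I would take the shared level as real.

I would conclude that iron-bound Fur promotes hilD expression through the −191 to −163 site, raising the transcript about threefold under these conditions. Removing the metal, the protein or the site disables the same pathway, and the remaining expression does not need it. This is good genetic evidence for direct action at the site, although it leaves open whether Fur stimulates RNA polymerase or relieves silencing by a protein such as H-NS.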